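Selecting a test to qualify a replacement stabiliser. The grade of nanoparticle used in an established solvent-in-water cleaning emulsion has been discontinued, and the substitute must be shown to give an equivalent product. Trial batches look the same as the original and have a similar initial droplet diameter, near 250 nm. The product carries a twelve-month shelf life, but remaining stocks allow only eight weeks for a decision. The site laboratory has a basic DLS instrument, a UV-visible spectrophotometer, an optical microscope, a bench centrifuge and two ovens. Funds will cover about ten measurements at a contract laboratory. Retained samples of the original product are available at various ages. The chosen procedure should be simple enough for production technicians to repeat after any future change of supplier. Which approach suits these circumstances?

I would compare whole size distributions in a side-by-side storage test, using DLS backed by analytical centrifugation. At 250 nm, a solvent emulsion is most likely to fail by Ostwald ripening or coalescence. In some particle-stabilised emulsions the z-average barely moves over weeks of coarsening, so alone it could pass a poor substitute.

1. Make three batches with each stabiliser and fill tightly sealed glass vials with minimal headspace, one per time point.
2. Store at ambient, 40 and 50 °C, provided the solvent's flash point and your ovens allow it.
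3. Record diameter, polydispersity and appearance weekly for seven weeks, checking for large droplets by microscope. Use a fixed dilution in solvent-saturated water, since plain water can shrink the droplets.
4. Measure the retained samples to establish what twelve months of acceptable ageing looks like, and roughly how much oven time reproduces it.
5. Set the pass limit beforehand, for example growth and broadening within the original's batch range, no extra coarse population, no free solvent and equal cleaning performance.

If the original fails at 50 °C in a way the retained samples never do, rely on 40 °C. Spend the contract measurements on analytical centrifugation, which separates droplets by size and so resolves broadening better. Send two batches per stabiliser, fresh and after six weeks at 40 °C, plus one of each aged at ambient. If polydispersity and microscopy track those results, technicians can use them for future changes.

Bench centrifugation is a useful addition if old stock mainly creams, while turbidity makes a simpler routine test once shown to track coarsening. Keep ambient samples for the full year to confirm the decision.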